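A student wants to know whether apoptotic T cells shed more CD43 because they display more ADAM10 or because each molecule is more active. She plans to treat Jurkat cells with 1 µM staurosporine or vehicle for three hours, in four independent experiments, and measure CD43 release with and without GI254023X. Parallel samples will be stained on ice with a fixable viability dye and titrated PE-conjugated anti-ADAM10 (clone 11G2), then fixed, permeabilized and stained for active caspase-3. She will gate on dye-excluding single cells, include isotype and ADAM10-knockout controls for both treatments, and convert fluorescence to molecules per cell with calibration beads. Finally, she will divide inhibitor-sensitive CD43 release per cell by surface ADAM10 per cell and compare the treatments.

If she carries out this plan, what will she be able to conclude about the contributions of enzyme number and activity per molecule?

Dividing release by enzyme number is informative only if the number is measured equally well in both treatments. The beads convert PE fluorescence into bound antibodies per cell. Calling that ADAM10 molecules per cell requires 11G2 to label the same fraction of surface enzyme on healthy and apoptotic cells.

Do her controls establish this? The knockout and isotype samples reveal nonspecific staining, but cannot reveal ADAM10 that the antibody misses. Staining on ice limits internalization, staining before fixation avoids fixative damage to the epitope, and dye exclusion removes leaky cells in which antibody could reach internal stores. Titration can show that accessible sites are saturated, but a hidden site may remain hidden at any dose.

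That gap matters because apoptosis exposes phosphatidylserine and reorganizes the membrane, which may alter ADAM10's conformation or its contacts with tetraspanins. The very change that activates the enzyme could therefore change its staining. Suppose release doubles and staining doubles. She would credit enzyme number, yet an unchanged number of molecules might have become both more active and more accessible. Conversely, partial masking would inflate the apparent activity per molecule. We do not know that 11G2 behaves this way, and it may well be unaffected, but her design cannot tell.

Now consider the numerator. GI254023X sensitivity reasonably separates ADAM10-dependent release from CD43 lost by other routes. However, release accumulates over three hours from the whole culture, while staining describes the intact cells at the end. Cells enter apoptosis at different times and may lose ADAM10 on blebs, so the final count need not represent the enzyme that did the cutting. Even a correct ratio could rise because CD43 becomes easier to reach, with no change in catalysis.

As planned, then, she can confidently say whether ADAM10-dependent release changes relative to final 11G2 binding, but she cannot yet apportion the change between number and activity. She should check the treatment difference independently of the native epitope, by surface biotinylation of intact cells and a denaturing blot for mature ADAM10, and collect released CD43 over a short interval just before staining. If the two abundance measures agree, release beyond what abundance predicts can reasonably be read as more shedding per surface molecule.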